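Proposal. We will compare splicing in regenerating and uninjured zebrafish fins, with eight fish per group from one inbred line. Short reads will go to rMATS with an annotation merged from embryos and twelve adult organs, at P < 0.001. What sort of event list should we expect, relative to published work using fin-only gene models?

Review. Genetic differences between the groups are unlikely to trouble you, given the single inbred line.

I would look instead at the mismatch between a wide reference and a narrow sample. Hypotheses generated from such a reference include things that aren't there, and these can reach significance, probably through features held in common with things that are.

Embryonic or brain isoforms will become rMATS event templates in genes that fins also express. I suspect that your list will be longer and a larger share of it false, though it should gain real events too. The size of this effect in fish is unknown, and the excess could be mistaken for new regeneration biology.

Your threshold cannot certify that both paths of an event exist. Please also run the same alignments with isoforms supported in either fin condition, and compare by coordinates. Check each path for split reads at all its defining junctions, pooling conditions. Retain the supported calls, and report the unsupported fraction for both annotations.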